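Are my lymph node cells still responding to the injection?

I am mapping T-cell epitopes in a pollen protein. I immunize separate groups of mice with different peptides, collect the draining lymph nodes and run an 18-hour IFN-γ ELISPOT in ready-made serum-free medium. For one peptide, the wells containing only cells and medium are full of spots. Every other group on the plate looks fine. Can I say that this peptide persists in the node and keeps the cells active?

Not from those wells, because the cells may have been activated after you plated them. Serum-free does not mean protein-free, and a particular peptide can prime cells that react to something in the bottle. Mice given other peptides need not have such cells, so their clean wells do not clear the medium.

Find out by giving each animal's cells two different media.

1. Keep your current product as one condition. For the other, use RPMI plus 2 mM glutamine, 0.1 mM nonessential amino acids, and ordinary concentrations of sodium pyruvate and penicillin-streptomycin, without serum, albumin or any substitute.
2. Split samples from every group between the two, and use the corresponding medium for all suspensions, dilutions and well filling. Freeze any surplus. If you start from frozen cells, still run both conditions, or you could mistake a thawing effect for a medium effect.
3. In each, include no peptide, an unrelated peptide and the immunizing peptide. Try 400,000 cells per well and 20 µg/mL peptide, and stay within 24 hours.
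4. Add a positive control and check viability. This RPMI recipe supports short mouse splenocyte assays, but it needs testing with lymph node cells.
5. Compare background mouse by mouse, along with the specific response, which is immunizing-peptide spots minus no-peptide spots.

If the unwanted spots return in the ready-made medium and largely vanish in RPMI while the specific response remains, describe them as medium-dependent and do all your mapping in RPMI. A clean IFN-γ ELISA on supernatant from the same cells in RPMI without peptide would be a further clue. If the specific response vanishes too, consult your viability and positive controls before concluding anything. If both media give high background, activation in the node is more believable, but you have not demonstrated it or peptide persistence.

Simply subtracting the background could hide a good epitope, since the same cells may respond to both stimuli. The evidence for this effect is slim, and cross-reactivity is only the suspected cause, so test your medium before blaming it.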